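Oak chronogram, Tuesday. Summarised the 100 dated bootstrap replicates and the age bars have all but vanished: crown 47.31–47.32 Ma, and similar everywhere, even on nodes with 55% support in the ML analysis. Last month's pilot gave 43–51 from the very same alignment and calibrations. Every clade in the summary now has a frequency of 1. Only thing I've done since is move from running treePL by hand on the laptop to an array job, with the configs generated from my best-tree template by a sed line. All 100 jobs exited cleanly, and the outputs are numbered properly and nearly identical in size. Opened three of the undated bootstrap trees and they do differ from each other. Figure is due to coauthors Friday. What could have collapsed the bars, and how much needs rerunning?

Almost certainly my sed line changed outfile but missed treefile, so I dated the best tree 100 times. That explains the clade frequencies of 1, and the 0.01 Ma spread is optimiser noise. Only the dating and summary need rerunning.

1. I'll run `grep -h treefile *.cfg | sort | uniq -c` on the configs, which should list 100 different paths. If it does, I'll check which config each job loaded and which trees I summarised.
2. I'll regenerate the configs using explicit placeholders, keeping the calibrations and smoothing, and confirm the bootstrap trees are consistently rooted.
3. Once three test jobs give different ages, I'll send all 100 to a fresh directory and summarise onto the dated best tree in TreeAnnotator.

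Bars should return to roughly 43–51 Ma, and submitting today should leave time for Friday.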